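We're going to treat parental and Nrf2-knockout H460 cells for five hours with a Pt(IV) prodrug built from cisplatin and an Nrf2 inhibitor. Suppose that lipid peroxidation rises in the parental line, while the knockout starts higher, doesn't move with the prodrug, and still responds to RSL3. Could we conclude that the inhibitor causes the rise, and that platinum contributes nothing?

Your comparison assumes equal exposure to active drug, yet the gene you've removed helps to maintain the chemistry that generates it. Any knockout of that sort may change two things at once: what the drug can hit, and how much drug there is to hit it.

Without Nrf2, cystine import can fall, which may slow Pt(IV) reduction and hold back cisplatin along with the inhibitor. You could then acquit platinum merely because little was released. RSL3 rules out a ceiling and nothing more, and Nrf2 loss could raise the baseline while also slowing activation. Published results don't all agree, so treat this as an alternative to exclude.

For now, you could say only that the response is absent in the knockout. To go further, give both lines free cisplatin, free ligand and the combination at matched doses. Ligand-free Pt(IV) won't do, since it also needs reducing. Then compare total cellular platinum, and intact prodrug against released ligand by LC-MS, at five hours and a couple of later times. Do this whatever the glutathione level, because protein cysteines may be what reduces your compound. Equal uptake with lower release indicates impaired activation. Equal uptake and release would support Nrf2 dependence, though platinum could still be needed if the ligand alone does nothing.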